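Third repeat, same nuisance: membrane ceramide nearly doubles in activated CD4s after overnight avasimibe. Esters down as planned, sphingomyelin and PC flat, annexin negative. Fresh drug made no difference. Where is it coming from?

My best bet is reduced clearance: avasimibe can also suppress glucosylceramide synthase (GCS), so its substrate, ceramide, accumulates.

Check your existing runs for falling hexosylceramide and a lower hexosylceramide/ceramide ratio than each donor's vehicle. Confirm with an NBD-C6-ceramide GCS assay in lysates, using D-PDMP as the inhibitor control.

If GCS is unaffected, consider de novo synthesis (look for raised dihydroceramides) or sphingomyelin hydrolysis, since a barely visible loss could double ceramide. Add these an hour before avasimibe, with inhibitor-only controls:

- Myriocin at 1 µM should abolish a de novo rise.
- GW4869 and desipramine, separately at 10 µM, test neutral and acid sphingomyelinase, respectively.
- Fumonisin B1 at 25 µM implicates salvage if it works where myriocin fails.

Check CD25 throughout, because weaker activation could mimic rescue.

Include pactimibe, a SOAT inhibitor that spares GCS. If esters fall equally without ceramide rising, avasimibe is probably acting off target. Before crediting any phenotype to SOAT, also test the selective GCS inhibitor eliglustat.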